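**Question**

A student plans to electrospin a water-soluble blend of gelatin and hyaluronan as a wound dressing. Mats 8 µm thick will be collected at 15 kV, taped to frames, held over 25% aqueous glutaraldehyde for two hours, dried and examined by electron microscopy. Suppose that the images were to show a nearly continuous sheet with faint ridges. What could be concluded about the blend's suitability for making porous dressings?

**Model answer**

Very little could be concluded. The material is inspected only after a step that exposes it to its own solvent. Small, soluble structures can absorb solvent from the air, soften and coalesce before a fixative locks them in place, so their final appearance may say more about the fixing than the forming.

Vapor above aqueous glutaraldehyde is very humid, and a frame does nothing to keep it off the fibers. The ridges could be the remains of a perfectly good mesh, in which case the student would reject a usable blend. An image of an untreated mat would show whether fibers had ever formed.

If they had, the next step is to borrow a method from plain gelatin, which keeps its fiber diameter when crosslinked on a thick polyvinylpyrrolidone (PVP) mat. The PVP collapses without filling the pores, probably taking up water that would otherwise soften the gelatin. The student should spin about 175 µm of PVP, add the blend, and treat the intact stack for 90 minutes over the same solution, then mount it and dissolve the backing. Hyaluronan attracts water strongly, so success is not assured. Distinct fibers on the backed sample and fusion on a matched bare one would show that the blend was usable after all.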